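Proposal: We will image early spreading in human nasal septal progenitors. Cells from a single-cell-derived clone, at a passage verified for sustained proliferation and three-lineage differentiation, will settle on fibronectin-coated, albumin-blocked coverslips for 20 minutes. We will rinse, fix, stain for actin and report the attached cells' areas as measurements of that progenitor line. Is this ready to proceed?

Review: Sticking to bare glass is the standard objection, and the albumin block answers it.

Calling whatever adheres a progenitor gave me pause. A capture method misleads when other members of a mixture share the captured property. In fresh septal digests, about half the cells can bind fibronectin this quickly, and after culture they can resemble unattached and unsorted cells in markers and growth, without a proven matrix advantage over unsorted cells. Laboratories' results differ, so anyone starting from a digest should check all three populations.

That problem requires unrelated cells in the input, and here there are none. Every cell descends from one founder, and the line's identity rests on functional tests independent of this attachment step. Whether a tenth or a half stays on the coverslip, those cells belong to that line. Proceed with the 20-minute incubation, rinse and fix as written, and report the areas under the clone's name.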